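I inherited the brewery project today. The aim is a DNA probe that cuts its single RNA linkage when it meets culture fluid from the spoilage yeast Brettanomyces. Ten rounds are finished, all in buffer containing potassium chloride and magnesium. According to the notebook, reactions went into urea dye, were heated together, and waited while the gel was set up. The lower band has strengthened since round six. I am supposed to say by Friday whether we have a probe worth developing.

A quick yes would count everything in that lower band as cut DNA, when it might all be full length. Potassium went into the dye with the samples, and the wait gave guanine-rich strands time to fold. Such compact forms can survive a urea gel and travel with the product, so ten excisions may have enriched folding. I cannot say how often this happens, since the evidence is limited, but I can test our pool.

First I will elute the band, heat it without salt, and rerun it at once beside size markers. Anything returning to full length was never cut. I will also put a version without the ribonucleotide through the old handling, where a persistent lower band cannot be RNA cleavage.

Future rounds get EDTA at twice the divalent metal concentration, ethanol precipitation, and a 70% ethanol wash. I will redissolve in 7 M urea and EDTA without added salt, heat for five minutes at 90 °C, and load straight from the block. If intact strands dominate, Friday's recommendation is to restart from an early pool.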